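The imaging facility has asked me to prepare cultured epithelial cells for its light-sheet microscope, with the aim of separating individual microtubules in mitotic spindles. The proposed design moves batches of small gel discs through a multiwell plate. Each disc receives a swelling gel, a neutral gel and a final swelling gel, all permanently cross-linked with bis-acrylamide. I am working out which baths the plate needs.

Above all, I need a quenching bath after each of the first two gels: 0.2% ammonium persulfate and 0.2% TEMED in monomer-free water, gently agitated for 2.5 hours at 37 °C. Radicals consume the network's leftover vinyl groups, which survive rinsing and could bond it to the next gel, restricting or distorting expansion. Two 30-minute water washes, at 37 °C and then room temperature, will remove the initiator. The gain for this format is unknown, so I'll compare swelling, distortion and label brightness against untreated discs.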